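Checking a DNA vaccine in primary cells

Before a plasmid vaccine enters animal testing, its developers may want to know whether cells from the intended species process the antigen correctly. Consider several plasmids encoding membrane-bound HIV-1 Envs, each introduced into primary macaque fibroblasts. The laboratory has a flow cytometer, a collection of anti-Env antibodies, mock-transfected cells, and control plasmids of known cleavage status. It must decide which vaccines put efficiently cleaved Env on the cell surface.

The most consequential choice is the antibody used to measure expression. VRC01 is tempting, as is a quick VRC01/F105 ratio. However, the glycan at position 197 can shield the CD4 binding site so that abundant, cleaved Env hardly stains with either. This can happen even in isolates that VRC01 neutralizes.

Begin instead with 2G12 and PGT121, which bind elsewhere and largely ignore cleavage. Run both in case one epitope is absent.

Next, titrate the cleavage-dependent antibodies PGT151 and PGT145 and the non-neutralizing antibodies F105, b6 and 39F. Do not substitute PG9 for PGT145, because it can bind uncleaved Env just as well. Score each antibody as (antibody signal − its mock)/(marker signal − its mock), and derive thresholds from cleaved and uncleaved controls scored with the same marker.

Advance Envs with high PGT151 and low non-neutralizing scores, disregarding VRC01. High non-neutralizing scores indicate uncleaved or open protein and disqualify a candidate. Expressed Envs low on both remain undecided. PGT145 binding adds support, although some cleaved Envs lack its epitope.

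Compare each advancing or undecided Env with its own cleavage-defective version. Expression should hold steady while non-neutralizing binding rises, perhaps only twofold, showing that those epitopes had been concealed.

Then immunoprecipitate plasma membrane Env using a cleavage-independent antibody that recognizes it. Blotted beside an uncleaved control, it should show mainly gp120 and little gp160. Shedding of gp120 induced by soluble CD4 is supportive but cannot quantify cleavage.

If a cleaved antigen stains poorly with VRC01 and has the 197 glycan, changing that asparagine to aspartate may restore binding. Verify that quaternary antibodies still bind and 17b binding stays low.

The supporting evidence is confined to closely related clade B Envs, so let the blot settle doubts. No failure rate for the ratio or immunization benefit is established, and soluble forms require their own testing.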